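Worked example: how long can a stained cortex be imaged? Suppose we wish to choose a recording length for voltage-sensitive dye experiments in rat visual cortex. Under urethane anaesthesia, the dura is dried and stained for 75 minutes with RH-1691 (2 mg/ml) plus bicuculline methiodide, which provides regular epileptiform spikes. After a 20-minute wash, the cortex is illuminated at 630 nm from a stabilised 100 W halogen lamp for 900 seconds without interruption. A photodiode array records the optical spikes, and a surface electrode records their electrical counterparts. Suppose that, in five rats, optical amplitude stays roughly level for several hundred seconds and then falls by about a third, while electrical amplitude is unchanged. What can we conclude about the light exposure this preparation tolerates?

Let's put the two traces side by side. The optical spike depends on both cortical activity and the amount of working dye in the membranes, while the electrical spike depends only on activity. If fading bicuculline or deepening anaesthesia were shrinking the discharges by a third, we would expect the electrode to show it. It doesn't, so we look to the dye.

Could the dye be washing out instead of bleaching? Time and light exposure rise together here, so we should ask. But washout would have to remove a third of the signal in roughly ten minutes, after a 20-minute wash and a level stretch of recording. RH-1691 staining normally supports imaging for hours when illumination is intermittent, so washout should contribute little. With a stabilised lamp, bleaching is much the likeliest cause. The plateau needn't mean that nothing bleaches early, since losing background fluorescence along with responsive dye can hold the fractional signal steady for a while.

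Next we ask whether the electrode could be missing light damage. Disinhibited spikes are robust, and a surface electrode pools a broad area, so subtle injury could go unseen. To explain the optical decline, though, injury would have to remove a third of the response across the illuminated field while leaving the surface potential intact. That is unlikely, particularly for a blue dye with low phototoxicity. It only limits what we can say about finer sensory responses.

So we conclude that, at this intensity and staining, we have several hundred seconds of exposure with stable optical amplitude, and that the signal fades before there is any gross electrical deterioration, which is still absent at 900 seconds. We should budget total shutter-open time within the shortest plateau among the five rats. If that were 400 seconds, for example, we could plan on roughly 80 five-second trials. Longer recordings would still detect spikes, but amplitude comparisons would need correction for the decline.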